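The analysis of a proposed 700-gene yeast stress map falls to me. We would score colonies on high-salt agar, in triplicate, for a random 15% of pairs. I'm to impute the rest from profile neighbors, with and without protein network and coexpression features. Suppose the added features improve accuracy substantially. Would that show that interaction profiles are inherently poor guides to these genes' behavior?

One source of information enters this contest handicapped, because it must establish who resembles whom from fragments that seldom line up. Random fragments of any two records coincide in proportion to the square of their completeness. With few coinciding entries, rankings are probably unstable, and outside knowledge has plenty of room to help.

Each gene here would have about 105 scores, which sounds ample, but any two would share only about 16 partners. Network and genomic features are known to help more when most of a map is hidden. A large gain could therefore reflect our sampling, and I'd be wrong to dismiss the profiles on that basis.

They might do better on the same budget. With half or more of the pairs unmeasured, a random panel crossed against the whole set can yield better imputation than scattered pairs. That hasn't held consistently across labs, so I need my own estimate. I'll repeatedly reduce a comparable dense map to 15% under each design, with and without the extra features. If layout is limiting, the panel should improve the profile-only predictions.

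In that case I'll request 53 randomly chosen genes crossed against all others, panel included. That comes to 35,669 pairs and more than triples the overlap. About 1,000 random nonpanel pairs will fit in the remaining budget, and I'll compare both models on those, keeping their scores out of every input.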